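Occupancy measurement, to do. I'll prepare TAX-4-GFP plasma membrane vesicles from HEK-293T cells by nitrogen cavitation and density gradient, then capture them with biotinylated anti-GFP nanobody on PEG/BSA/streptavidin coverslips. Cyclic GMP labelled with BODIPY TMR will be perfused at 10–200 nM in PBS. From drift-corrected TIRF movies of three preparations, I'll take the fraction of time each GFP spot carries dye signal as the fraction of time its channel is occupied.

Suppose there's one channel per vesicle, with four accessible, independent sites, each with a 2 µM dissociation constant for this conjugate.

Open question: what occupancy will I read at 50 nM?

I will probably read well above the true occupancy of about 9%, possibly with dye on many spots almost continuously, because the BODIPY TMR conjugate is likely to associate with the vesicle membrane. The actual reading cannot be predicted from the dissociation constant.

For specific binding, each site is occupied 50/(2,000 + 50) of the time, or 2.4%. The chance that at least one of four independent sites is occupied is 1 − 0.976⁴, about 9.4%. That would be my reading if dye accumulated only in the binding sites.

However, BODIPY TMR is an uncharged, lipophilic fluorophore, and every GFP spot marks a piece of bilayer as well as a channel. The charged nucleotide will reduce partitioning, but the dye can still insert while cGMP remains in the water. PEG and BSA protect the glass and do nothing to prevent this.

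As a rough estimate, a 150 nm vesicle has 3 × 10⁻¹⁹ litres of membrane, and that volume of 50 nM solution holds about 0.01 molecules. A membrane partition coefficient of only 10 would therefore rival the specific signal, while 100 to 1,000, plausible for such a dye, would put about one to ten molecules on each vesicle. These would colocalise with GFP and be scored as occupancy, or raise the baseline if they exchange quickly. Lowering the concentration won't help, since both signals scale almost linearly over this range.

I should switch to a hydrophilic, sulfonated conjugate such as DY-547-cGMP and measure its own affinity. With either probe, I'll measure the signal remaining in 1 mM unlabelled cGMP and on vesicles captured through an unrelated GFP-tagged membrane protein. Only the competable, TAX-4-dependent signal should count as channel occupancy.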